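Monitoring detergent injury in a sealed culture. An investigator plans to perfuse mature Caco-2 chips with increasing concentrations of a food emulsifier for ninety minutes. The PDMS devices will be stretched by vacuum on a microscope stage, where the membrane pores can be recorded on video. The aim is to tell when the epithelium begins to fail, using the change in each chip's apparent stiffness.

Apparent stiffness cannot reveal the loss of a layer that does not perceptibly affect it. The useful quantity is recoil time, which intact mature Caco-2 increases by around half.

Once strain is confirmed to scale with pressure, drop the vacuum suddenly from 10% stretch, keeping the resting plane in focus. Ten frames per second for five seconds is a sensible initial choice. A line fitted to ln(crosswise pore strain) against time has slope −1/τc.

Agreement between laboratories is incomplete, so test three or four chips and a coated blank on constant pneumatics. Compare repeated readings before treatment, after sham flushing, and one hour after trypsin with cells removed. A drop no greater than the scatter, or a similar drop in the controls, would overturn the choice of τc.

The favoured interpretation is that τc reflects linkage within the tissue. Finding it unchanged when emulsifier disrupts junctions, and falling only as material detaches, would argue for attached quantity instead. Run that dose comparison beside an untreated chip, and use τc to time the injury only if it follows the junction images.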